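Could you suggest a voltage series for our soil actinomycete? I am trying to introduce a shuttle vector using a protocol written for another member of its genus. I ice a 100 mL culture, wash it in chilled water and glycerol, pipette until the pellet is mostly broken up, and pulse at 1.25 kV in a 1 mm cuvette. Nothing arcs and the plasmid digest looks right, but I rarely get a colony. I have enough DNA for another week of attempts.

Hold the voltage steady for now, and put some of that "mostly broken up" pellet under a microscope. Cold washes make some actinomycetes clump, whatever their relatives tolerate. Cells within clumps probably meet less DNA and an uneven field, which a voltage series is unlikely to fix.

If you see aggregates, spend the week on wash temperature.

1. Harvest your next culture without icing it, at 2,400 × g for 10 minutes at 15 °C.
2. Wash half three times in deionized water and once in 10% glycerol, all at room temperature. Wash the remainder cold.
3. Bring both to equal density in 10% glycerol and examine them again.
4. Give both the same brief chill, then use your existing pulse. Run controls without DNA.
5. Divide each colony count by the product of micrograms of DNA and fraction plated.

This advice rests on one *Nocardia cholesterolicum* strain, and clumping is not a proven cause, so confirm any difference with fresh cultures. Adopt the warmer washes if they disperse and transform your cells better. Tune the pulse afterward.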